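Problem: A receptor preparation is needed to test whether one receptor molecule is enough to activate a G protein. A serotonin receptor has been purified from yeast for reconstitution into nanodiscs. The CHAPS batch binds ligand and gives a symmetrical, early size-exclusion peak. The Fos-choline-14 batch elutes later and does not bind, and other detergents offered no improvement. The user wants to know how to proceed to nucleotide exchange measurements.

Likely cause: The active batch probably contains oligomers, so signaling from it would not show what one receptor can do. Repurify before making discs.

Remedy: Solubilize in 0.25% Fos-choline-14 with 0.1% CHAPS (w/v), keeping 1 µM ligand present and cholesteryl hemisuccinate at a tenth of the detergent weight. Carry out affinity and size-exclusion steps with both detergents at 0.1%, and collect the monomers.

Resist enriching the buffer in CHAPS or washing away Fos-choline-14 to protect activity. Mixtures dominated by CHAPS restore the oligomers. Maintain at least as much Fos-choline-14 as CHAPS by weight. With micelles already present, CHAPS works at about a fifth of its own critical micelle concentration.

Verification: Confirm particle size by negative staining and measure saturation binding, as many monomers may be inactive. Then reconstitute with discs in excess, check receptor occupancy, and compare agonist-driven exchange with empty discs.

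If binding stays poor: These conditions derive from MT1 and may not transfer. Titrate CHAPS at constant Fos-choline-14, accepting the smallest amount that supports monomer binding.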